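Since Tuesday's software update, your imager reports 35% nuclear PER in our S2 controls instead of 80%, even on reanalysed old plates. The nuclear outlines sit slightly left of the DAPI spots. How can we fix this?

The update has most likely shifted the nuclear masks relative to the images, so nuclear PER is being counted as cytoplasmic. Since old plates are affected too, the fault is in the analysis.

1. Back up the raw images and settings, then compare channel registration, mask offset and cropping with the previous values. Look for a correction that was reset or applied twice.
2. Correct the offset, or redo the alignment with multicolour beads, until the outlines sit on DAPI.
3. Reanalyse an old control plate. Once it reads about 80%, rerun everything analysed since Tuesday.

If that fails, roll back or analyse the raw images in CellProfiler, and send support an overlay with both version numbers. Avoid enlarging the outlines to compensate, since that counts cytoplasm as nucleus.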